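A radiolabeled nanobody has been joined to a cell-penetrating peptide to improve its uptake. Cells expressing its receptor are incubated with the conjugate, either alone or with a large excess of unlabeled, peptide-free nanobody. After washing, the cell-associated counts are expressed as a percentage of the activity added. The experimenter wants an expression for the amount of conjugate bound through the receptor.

Write total binding as T = S + N, where S depends on the receptor and N does not. Suppose the competitor removes a fraction f of S and an amount D of N. We need D because even peptide-free nanobody can lower a conjugate's binding to receptor-negative cells, possibly by competing for nonspecific surface contacts.

Blocked binding is then B = (1 − f)S + N − D, so T − B = fS + D. Incomplete competition pulls this difference below S, while D pushes it up. It is therefore neither a lower nor an upper bound.

To obtain D, assay receptor-negative cells, ideally a knockout, with and without competitor under identical conditions. There S is zero, so T′ − B′ = D. When f approaches one:

S ≈ (T − B) − (T′ − B′).

For independent means, add the four squared standard errors and take the square root.

Complete competition and equal backgrounds also predict B ≈ B′. Check this, since the correction has not been validated. If B is higher, titrate the competitor on both lines and call S approximate.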